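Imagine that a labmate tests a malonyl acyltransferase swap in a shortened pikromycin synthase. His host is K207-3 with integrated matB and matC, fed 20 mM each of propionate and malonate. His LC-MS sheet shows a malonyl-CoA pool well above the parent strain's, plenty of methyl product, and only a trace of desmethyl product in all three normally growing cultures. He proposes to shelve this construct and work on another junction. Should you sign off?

Yes, his reading is sound. A methyl-heavy profile can wrongly condemn a domain when K207-3 receives only propionate and malonyl-CoA limits the desired product. His cells, however, are fed malonate, carry the genes to import and activate it, and have a measured rise in malonyl-CoA. The construct has therefore had a fair test, and its poor desmethyl output points to the engineered enzyme. Record it as unsuitable under the stated host and feed, and let him start on the next junction.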